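Dear student,

You might dismiss a perfectly good calcium channel blocker if you tried it on an artery engineered to contract under light. With bright illumination, the vessel squeezes almost as hard as ever, probably because the added light-sensitive channel admits calcium itself. Turn the light down, and the drug abolishes contraction. A loss shows best when nothing can make up for it.

That brings me to your plan.

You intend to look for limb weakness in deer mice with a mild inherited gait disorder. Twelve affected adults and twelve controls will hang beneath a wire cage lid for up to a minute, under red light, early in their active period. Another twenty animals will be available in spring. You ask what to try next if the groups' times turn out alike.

Like arterial force, hang time can be achieved in more than one way, and a fallback makes the usual way seem dispensable. Here the disorder stands in for the drug, grip for the native channels, and the lid's many holds for the bright light. You could spend your spring animals confirming that weak mice look normal.

Impaired laboratory mice can last as long as controls, probably by barely moving and anchoring themselves with hind paws and tail. Larger numbers won't expose a deficit hidden that way. I only suspect this in deer mice, so film your original animals and score movement, hooking and tail wrapping.

Then try a 3 mm rod, about 90 cm long and 60 cm above padding. Unlike dimming a lamp, this adds demands, including coordination, so check that most controls manage after practice. Give three 60-second trials, record who falls, lifts the hindquarters and travels, and count reaching a post as success.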